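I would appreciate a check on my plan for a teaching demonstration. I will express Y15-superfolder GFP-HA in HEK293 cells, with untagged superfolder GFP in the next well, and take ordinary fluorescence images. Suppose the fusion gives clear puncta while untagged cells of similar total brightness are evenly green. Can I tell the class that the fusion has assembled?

Yes. Images become ambiguous when a tagged protein looks diffuse, since it could be unassembled or in clusters too small to resolve, as happens with monomeric cargo. That is when you need fluorescence anisotropy to tell the two apart.

You would have visible puncta that untagged protein lacks at comparable expression, and any additional hidden clusters would not weaken that evidence. Photograph both wells with identical, unsaturated settings, display cells of similar brightness side by side, and present the puncta as tag-driven assembly.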